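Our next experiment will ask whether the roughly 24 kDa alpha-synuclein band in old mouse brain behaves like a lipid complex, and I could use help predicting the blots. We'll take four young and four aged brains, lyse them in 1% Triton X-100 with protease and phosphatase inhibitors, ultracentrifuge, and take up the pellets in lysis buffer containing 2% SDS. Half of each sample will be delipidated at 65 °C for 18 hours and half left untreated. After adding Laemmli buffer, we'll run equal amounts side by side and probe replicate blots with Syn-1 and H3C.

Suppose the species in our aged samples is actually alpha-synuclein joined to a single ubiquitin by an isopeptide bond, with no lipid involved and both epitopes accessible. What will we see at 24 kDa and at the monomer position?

The prediction depends on what holds the extra mass in place. Ubiquitin adds about 8.6 kDa to a monomer that runs near 15 kDa, which fits your band. The isopeptide linkage is an amide bond, so removing lipid will not release it, and 65 °C near neutral pH will not hydrolyse it appreciably overnight.

Eighteen hours of heating could nevertheless damage protein or epitopes, making a band fade for reasons unrelated to lipid. To mislead you, that would have to remove a substantial fraction of the signal. Alpha-synuclein has no stable fold to lose and tolerates heat well, SDS discourages aggregation, and both antibodies recognise linear sequences. Some deamidation or cleavage at the C-terminal Asp-Pro bond is possible, but it should be minor unless the mixture is acidic. Such cleavage would also affect the monomer and reduce the C-terminal H3C signal more than Syn-1, so your paired blots would reveal it.

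Deubiquitinases are another possibility, because ordinary protease inhibitor cocktails do not reliably block them, and their action would turn the conjugate into monomer. They could cost you some signal during Triton lysis, which N-ethylmaleimide would limit. However, that loss precedes the split and affects both halves equally. Once the pellets are in 2% SDS, these enzymes should be inactive, so they will not mimic delipidation.

You should see the 24 kDa band persist in the aged samples, at the same position and about the same intensity in treated and untreated halves, with both Syn-1 and H3C. The monomer band should also remain about the same, with no gain from the 24 kDa species. Young samples should show monomer with little or no 24 kDa signal in either half. That would argue against a dissociable lipid complex, although identifying ubiquitin would take a further step, such as immunoprecipitating synuclein and blotting for ubiquitin.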